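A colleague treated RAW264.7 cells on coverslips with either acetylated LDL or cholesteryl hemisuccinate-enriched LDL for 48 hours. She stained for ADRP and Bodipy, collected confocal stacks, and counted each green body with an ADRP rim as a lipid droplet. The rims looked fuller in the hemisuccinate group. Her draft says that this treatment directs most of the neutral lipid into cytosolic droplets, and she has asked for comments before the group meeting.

After hemisuccinate loading, ADRP can outline lipid that other evidence locates in endolysosomes, sometimes more completely than it outlines real droplets. The fuller rims therefore cannot support her conclusion, and most of the lipid may be misassigned. Whether such rims lie on the endolysosome or on unresolved neighbors is unknown.

She should repeat the experiment with LAMP-2 as a third stain, keeping serum present, adding a native LDL baseline and recording viability. The decisive step is a single-slice intensity profile through each rimmed body. If LAMP-2 rises on both sides of the Bodipy signal, the body is an endolysosome. Her acetylated LDL droplets should remain negative at the chosen threshold. Only ADRP-positive bodies without a LAMP-2 ring qualify as droplets. She should express each class as a share of each cell's Bodipy volume, showing double-positive and unresolved bodies separately.

For the meeting, she can report "ADRP-decorated neutral lipid structures", unassigned but probably endolysosomal. Laboratories disagree on this behavior, so it may not apply to her cultures. She can check with a 96-hour particle-free chase, which depletes droplets but leaves trapped lipid.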